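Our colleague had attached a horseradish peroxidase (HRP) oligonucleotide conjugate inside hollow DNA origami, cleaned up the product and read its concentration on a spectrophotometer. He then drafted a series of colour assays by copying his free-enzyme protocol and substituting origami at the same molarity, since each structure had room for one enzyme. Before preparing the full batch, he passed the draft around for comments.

The substitution is the line to change, because equal molarity can give very unequal rates. Open tubes at pH 5 can deliver roughly fivefold less activity per mole than free conjugate with o-phenylenediamine, and lose more with tetramethylbenzidine, even with four capture strands. Occupancy behind that estimate is unknown. Absorbance counts vacant structures, and slowing by confinement is only a hypothesis. Closed, highly loaded cages can go the other way, reaching some 9–10 times free turnover with ABTS at pH 7.5. Laboratories disagree, and which difference in setup matters is untested. He should find out how his own construct behaves before scaling up.

1. Check that the design has several capture strands. Having one instead of four can cost about threefold in rate.
2. Prepare independent small loadings. Put origami without capture strands through the same loading and cleanup, since a trace of unbound HRP could supply most of the signal.
3. Set up the free reference with empty origami unable to bind it. Match substrate, pH, salts and solvent to the planned assay.
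4. Test loaded origami at about 0.1, 0.3, 1, 5, 10, 20 and 40 times the reference molarity, and fit blank-corrected initial slopes.
5. Divide the rate per mole of origami by the rate per mole of conjugate to obtain r. The working concentration is the reference concentration divided by r. Empty structures are already accounted for.
6. Confirm that this concentration gives suitable colour at the planned reading time.
7. Calculate picomoles as nM × µL per well × wells/1000. Add enough for pilots and repeats, and divide by fractional recovery to size the scaffold order.

Extra substrate is unlikely to rescue a weak preparation, because the Michaelis constants tend to shift only moderately. The draft can go ahead once its quantities rest on his measured r.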